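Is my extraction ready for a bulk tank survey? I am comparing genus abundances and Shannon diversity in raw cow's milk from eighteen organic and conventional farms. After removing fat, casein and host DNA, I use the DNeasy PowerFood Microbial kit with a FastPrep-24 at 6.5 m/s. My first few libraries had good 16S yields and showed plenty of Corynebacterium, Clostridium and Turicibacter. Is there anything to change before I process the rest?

Add an enzymatic digestion before beating. Beads alone tend to favour those three genera at the expense of Staphylococcus and Streptococcus, lowering Shannon diversity. Yield will barely warn you.

1. Take up each pellet in 450 µL MBL with 100 U mutanolysin plus lysozyme. The published lysozyme dose is ambiguous, but 25 µg/mL final is reasonable if kept constant.
2. Incubate at 37 °C and 350 rpm for 30 minutes.
3. Add 10 µL proteinase K (12.5 mg/mL) and continue at 55 °C for 30 minutes.
4. Heat at 70 °C for 10 minutes, beat, and finish the column purification.

Also test your speed, since the harshest setting need not be the truest. Put an intact-cell mock of staphylococci, streptococci, Corynebacterium and Gram-negatives through this procedure at 4 m/s for 10 seconds and at 6.5 m/s for six 30-second runs, icing halfway. Adopt the better match to its known makeup.

Reports from other labs are mixed, so run replicates of one tank sample with and without enzymes and see whether the profiles differ beyond replicate noise.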